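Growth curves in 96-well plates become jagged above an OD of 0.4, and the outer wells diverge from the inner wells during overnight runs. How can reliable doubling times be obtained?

Fit only the early exponential phase and stop using the outer wells. The jaggedness is probably clumping or settling, while the edge effect reflects evaporation and temperature gradients.

1. Fill the perimeter with sterile medium and randomize replicates across the inner 60 wells.
2. Dilute exponential cultures to OD 0.005 in 150 µl and shake continuously.
3. Prewarm the plate and keep the lid 1 to 2 °C warmer, if possible, to prevent condensation.
4. Read every five minutes, subtract blanks, and fit ln(OD) over the straight region, typically 0.02 to 0.2. Doubling time is ln(2) divided by the slope. Average three independent cultures.

If noise persists, inspect the plate for clumps, bubbles or fogging, adjust the shaking speed, and check your rate against a flask culture.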